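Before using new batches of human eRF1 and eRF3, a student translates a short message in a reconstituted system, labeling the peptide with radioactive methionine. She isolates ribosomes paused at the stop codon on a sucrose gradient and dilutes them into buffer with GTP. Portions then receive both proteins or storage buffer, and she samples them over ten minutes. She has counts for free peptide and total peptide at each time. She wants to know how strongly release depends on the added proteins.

**Question 1. When can leaving out release factors give a misleading answer, and is this such a case?**

Trouble can arise when a complete translation mixture runs for hours. With no release factor competing, a mismatched aminoacyl-tRNA apparently decodes the stop codon. The lengthened reporter may remain active, so dependence has to be sought as larger, RNase-resistant bands. That behavior varies between laboratories and needs checking by gel in any such mixture.

This student, however, isolated her complexes on a gradient, which removed free aminoacyl-tRNAs and elongation factors. Nothing in her tubes can extend the peptide. The ordinary comparison with and without factors is valid.

**Question 2. How should she analyze the counts?**

She should first subtract the counter background from every reading. For each sample, she divides free counts by total counts, correcting for any difference in the volumes counted, to obtain the free fraction F(t). She then allows for peptide that was already free at the start:

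R(t) = [F(t) − F(0)] / [1 − F(0)].

Next she plots R against time for both conditions. Where a curve levels off, she fits R(t) = A × [1 − exp(−kt)], in which A is the fraction of responsive complexes and k is the observed rate constant. The initial rate is A × k. For a slow buffer control, the slope of a straight line suffices. She repeats this with independent reactions and compares the rates. If release is complete by the first sample, she must sample earlier or report a lower limit.

**Question 3. What may she conclude?**

Release that is much faster with the proteins shows dependence on the added pair. The buffer control accounts for spontaneous hydrolysis and any activity carried over with the complexes. If both curves stay flat, she should test the complexes with a trusted batch of factors. She has no need to search for extended products.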